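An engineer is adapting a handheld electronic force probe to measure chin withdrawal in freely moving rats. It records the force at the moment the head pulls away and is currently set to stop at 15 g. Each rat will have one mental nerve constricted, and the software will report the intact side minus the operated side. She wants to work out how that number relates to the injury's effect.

Rats investigate approaching probes, so train them to rear and eat continuously from your fingers. Feeding thresholds average roughly 16–32 g with filaments. Since the instrument records min(threshold, limit), raise its limit to at least 40 g and check baselines, because probe tips differ.

Let both sides start at B. If the operated side falls by H and the intact side rises by D, the reported difference is (B + D) − (B − H) = D + H.

D can approach B even when H is zero. Therefore, estimate H from the operated side's own baseline, compared with shams.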